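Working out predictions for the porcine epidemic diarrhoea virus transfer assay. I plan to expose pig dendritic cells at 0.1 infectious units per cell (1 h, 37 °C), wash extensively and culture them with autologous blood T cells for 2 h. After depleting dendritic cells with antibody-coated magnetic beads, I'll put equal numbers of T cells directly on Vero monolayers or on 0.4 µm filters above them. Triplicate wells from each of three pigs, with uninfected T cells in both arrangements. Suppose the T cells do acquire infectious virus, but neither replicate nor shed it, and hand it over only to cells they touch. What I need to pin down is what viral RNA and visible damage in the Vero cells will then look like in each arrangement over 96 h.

I start with what can cross the filter. Virions of roughly 0.1 µm can pass through 0.4 µm pores, but T cells cannot, and with no shedding there is nothing to reach the monolayer below.

Could leftover inoculum or dendritic cells spoil that? A little infectious carryover could amplify over 96 hours, but low input, extensive washing and bead depletion make it an unlikely main result. I also wonder about trypsin, which many isolates need for spread and fusion in Vero cells. That only matters if the medium doesn't already support your strain's usual growth.

With direct contact, I therefore expect low initial viral RNA followed by a clear rise, because the Vero cells replicate the virus even though the T cells cannot. As a rough estimate, RNA should climb by 24–48 hours, with focal syncytia and rounding by 48–72 hours and spreading damage and detachment by 96 hours. Beneath the filters, RNA should stay at background and the monolayers should remain intact throughout. Both uninfected T cell controls should likewise show no viral RNA or viral damage.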